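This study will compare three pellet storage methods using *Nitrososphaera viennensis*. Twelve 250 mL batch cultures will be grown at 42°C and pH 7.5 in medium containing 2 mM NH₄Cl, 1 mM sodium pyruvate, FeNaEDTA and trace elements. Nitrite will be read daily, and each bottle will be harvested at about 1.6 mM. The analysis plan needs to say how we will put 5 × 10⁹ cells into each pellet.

Cell density will be calculated from nitrite, using 3.4 × 10⁷ cells/mL per mM. That conversion overestimates biomass in fed-batch cultures given 10 mM ammonium and only 2 mM pyruvate, where cell numbers level off from about 6 mM nitrite. Our bottles are routine batches with 2 mM ammonium, a range in which nitrite follows cell number well, so the daily assay is all we need.

For each bottle, we will multiply the harvest reading by the conversion factor and divide the target cell number by the result. A reading of 1.6 mM gives about 5.4 × 10⁷ cells/mL, so a pellet of 5 × 10⁹ cells takes about 92 mL. Bottles harvested slightly earlier or later will have their volumes adjusted by the same calculation.

Four bottles will be assigned at random to each storage method, and the bottle will be the unit of replication. We will record the nitrite reading and the volume spun for every pellet, and report starting cell numbers as estimated from nitrite.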